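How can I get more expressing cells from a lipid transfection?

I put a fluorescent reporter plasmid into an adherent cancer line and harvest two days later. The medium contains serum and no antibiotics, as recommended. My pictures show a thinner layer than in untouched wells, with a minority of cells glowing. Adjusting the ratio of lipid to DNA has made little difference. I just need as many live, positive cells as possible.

That thin layer may mean lipofection is triggering apoptosis, which can remove over half of a sensitive culture. Gentle medium and ratio changes do not directly block the caspases responsible. Inhibiting them can substantially raise both survival and the share of cells expressing.

Make 50 mM Q-VD-OPh in DMSO. Add 1 µL per 500 µL of complete medium, giving 100 µM, 20 minutes before the complexes. Then leave it in until harvest or 48 hours, whichever comes first, including it in any medium change.

Support for this is limited to a couple of human cancer lines and one reagent, so run triplicates against 0.2% DMSO, alongside untransfected wells. Try 10 and 30 µM too, with matched solvent, and keep the lowest fully effective dose. Collect floating and attached cells together, measure dye exclusion and fluorescence, and compare the number of live, positive cells per well.

Skip this approach if your reporter concerns apoptosis or another caspase-dependent process. Read signaling results cautiously as well, since rescued cells may remain stressed.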